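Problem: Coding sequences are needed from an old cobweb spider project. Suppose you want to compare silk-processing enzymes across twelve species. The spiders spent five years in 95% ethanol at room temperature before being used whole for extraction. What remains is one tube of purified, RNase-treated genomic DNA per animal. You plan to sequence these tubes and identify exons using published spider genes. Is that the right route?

The RNase treatment settles this, because the only surviving material has had its RNA digested. Had spare whole spiders remained, a small RNA extraction trial against a fresh control would have been worthwhile, since cobweb spiders can yield thousands of genes from RNA after years in 95% ethanol. Here there is no tissue to extract and no transcript pool to amplify.

The genes are still present in the DNA. Check its concentration and fragment size, prepare shotgun or target-capture libraries, and recover exons by homology. Proceed with DNA sequencing as planned.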